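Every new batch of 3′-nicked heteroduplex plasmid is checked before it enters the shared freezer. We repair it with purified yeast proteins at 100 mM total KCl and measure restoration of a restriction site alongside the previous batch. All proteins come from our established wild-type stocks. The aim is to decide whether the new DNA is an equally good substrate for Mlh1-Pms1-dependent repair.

Use the standard buffer alone. A second, higher salt matters when judging mutants, whose activation defects can be concealed at 100 mM KCl. Here every protein is wild type and only the DNA differs.

1. Run equal amounts of both batches with one master mix, so differences reflect the substrate.
2. Include tubes lacking Mlh1-Pms1 to measure background, which should be low.
3. Calculate (new − its background)/(old − its background) to compare usable signal.
4. Accept the batch if that ratio is within normal replicate variation of one.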